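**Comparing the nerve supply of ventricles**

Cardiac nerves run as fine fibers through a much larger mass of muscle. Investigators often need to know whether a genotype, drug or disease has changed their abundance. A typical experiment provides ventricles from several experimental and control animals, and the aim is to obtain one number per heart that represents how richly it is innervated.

The usual first choice is to grind up the tissue and blot for PGP9.5, widely known as a pan-neuronal marker. However, this protein, the deubiquitinase UCHL1, is also made by cardiomyocytes. Nerves stain more brightly, but muscle is so plentiful that it supplies perhaps three quarters of the total in a healthy mouse ventricle. It also accounts for the increase after infarction. No loading control separates the two sources.

Set aside tissue for sectioning before preparing any lysate. Combine PGP9.5 staining with cardiac troponin T and either tyrosine hydroxylase for sympathetic fibers or vesicular acetylcholine transporter for cholinergic ones. Keep region, depth and orientation consistent. Above all, score only fiber-shaped structures lying outside myocytes, with thresholds judged against the muscle staining in every group. Density is fiber area divided by myocardial area. Average it per heart, normalize to controls, and report myocyte size, as hypertrophy dilutes fibers.

Evidence for the size of the muscle contribution is sparse and may not extend to atria or other species. Before relying on any bulk marker, determine its neuronal share in denervated or cell-specific knockout tissue.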